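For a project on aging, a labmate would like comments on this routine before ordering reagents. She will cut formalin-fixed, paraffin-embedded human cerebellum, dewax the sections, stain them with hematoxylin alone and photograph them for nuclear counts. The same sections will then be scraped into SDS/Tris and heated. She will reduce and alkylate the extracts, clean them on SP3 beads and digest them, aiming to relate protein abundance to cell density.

Keep reduction and alkylation where she has them, ahead of the beads. The time to change that order is when fixed brain destined for digestion has been stained with both hematoxylin and eosin. Those sections can lose most of their peptide unless the proteins are cleaned up first. Hers receive only hematoxylin, and nuclear staining alone does not cause that loss, so photographing and digesting the same section is fine.

The written protocol just needs its working conditions. She can treat each extract with 10 mM DTT for 45 minutes at 50 °C, then with 20 mM iodoacetamide for another 45 minutes at 22 °C away from light. Bead binding in acetonitrile, washing and trypsin digestion follow as normal.

For the aging comparison, she should keep section thickness constant, note the area scraped and spread young and old donors across batches. A peptide assay on each digest will let her load the instrument evenly. The routine is sound, and she can order the reagents and proceed.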